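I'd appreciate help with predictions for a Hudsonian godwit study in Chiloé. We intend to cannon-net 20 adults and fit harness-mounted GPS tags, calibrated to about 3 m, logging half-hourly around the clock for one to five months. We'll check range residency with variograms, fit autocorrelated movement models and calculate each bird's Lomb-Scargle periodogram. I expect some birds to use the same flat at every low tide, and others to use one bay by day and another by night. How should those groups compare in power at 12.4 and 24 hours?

I picture the periodogram as measuring how strongly a bird's position repeats at each interval. A bird commuting between a roost and the same flat repeats every 12.4 hours, while one alternating between day and night bays repeats about every 24 hours. What could the equipment and handling add to that?

Netting and holding can disturb movements for a few days, and the harness and tag add weight, drag and preening time. To change the comparison, these would have to reorganise foraging for much of the record. That seems unlikely with a light, well-fitted tag, and I can drop the first few days. A position error of 3 m is negligible beside movements of hundreds of metres or kilometres. If the tags are solar powered, feather cover could cause night-time gaps that imprint a daily pattern. That would take substantial, regular losses, and Lomb-Scargle copes with scattered ones, so checking fix success by hour should suffice.

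I also wonder whether the two rhythms blur together. A bird that switches bays still feeds at low tide, so it will retain tidal power, and the interaction can produce side peaks near 25.8 and 8.2 hours. Its daily switching also puts some power at 12 hours. However, separating 12 from 12.4 hours, or 24 from 25.8, takes roughly 15 days, so even a month is enough, and half-hourly fixes sample both cycles amply.

I therefore expect the same-flat birds to show a dominant 12.4-hour peak with little power at 24 hours. The day-and-night birds should show much more 24-hour power, probably dominant when the bays are farther apart than roost and flat, with a smaller share at 12.4 hours. I would compare each bird's ratio of 24-hour to 12.4-hour power, since absolute power scales with distance moved. That ratio should be clearly higher in the bay-switching group.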